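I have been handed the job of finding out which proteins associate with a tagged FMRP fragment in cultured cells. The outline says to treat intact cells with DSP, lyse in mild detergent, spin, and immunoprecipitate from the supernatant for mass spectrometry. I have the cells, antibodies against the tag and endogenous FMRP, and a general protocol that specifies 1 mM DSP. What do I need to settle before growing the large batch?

First I must titrate DSP around 10 µM, a hundredth of the written dose. FMRP associates with itself and with ribosomes, so 1 mM can send most of it into the pellet, probably as crosslinked networks. Halving the dose a few times would leave me far too high.

I will try 0, 0.5, 1, 5, 10, 25, 50 and 100 µM on washed cells in PBS for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5. After lysis, I will blot equal cell equivalents of reduced pellet and supernatant for the fragment and endogenous FMRP. For each, I will divide pellet signal by soluble signal. My dose is the highest before either ratio clearly exceeds its untreated value.

Soluble bait might simply be uncrosslinked, and a benefit over omitting DSP is unproven. I should therefore compare partner recovery with and without it, and look for larger species on a non-reducing gel. When I scale up, I must preserve cell density and reagent per cell.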